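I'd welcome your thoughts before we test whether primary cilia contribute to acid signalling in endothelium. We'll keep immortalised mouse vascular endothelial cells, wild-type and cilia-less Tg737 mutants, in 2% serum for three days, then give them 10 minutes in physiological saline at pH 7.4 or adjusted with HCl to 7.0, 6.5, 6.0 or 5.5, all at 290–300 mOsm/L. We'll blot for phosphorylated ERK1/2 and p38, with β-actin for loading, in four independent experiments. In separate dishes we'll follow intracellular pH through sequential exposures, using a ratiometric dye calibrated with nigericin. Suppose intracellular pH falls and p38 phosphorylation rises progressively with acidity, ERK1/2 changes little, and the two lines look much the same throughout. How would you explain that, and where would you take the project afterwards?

My first thought is that acid can lower cytoplasmic pH across the whole plasma membrane, partly by slowing sodium–proton exchange, and p38 responds readily to such stress. Neither step needs a cilium.

Could the acid strip the wild-type cilia and erase the comparison? Acid shock deflagellates algae, but typically with a permeant acid near pH 4.5. Here, most cilia would have to disappear before signalling, even at pH 7.0 and 6.5, which I find unlikely.

I also wonder whether the lines differ enough beforehand, since Tg737 mutants can retain stubs and immortalised cells can ciliate incompletely. Three days in low serum should give good wild-type ciliation, though, and ARL13B staining would document the difference.

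I would therefore conclude that normal cilia are not required for acute acidification or the accompanying p38 response in these cells. ERK1/2 is simply not very responsive at ten minutes. Next, I would ask whether intracellular or extracellular acidity drives p38, using propionate or ammonium withdrawal at external pH 7.4. I would then pursue NHE1 if internal acidification suffices, or proton receptors such as GPR4 if it does not. Any further cilia work would go to pH recovery or responses under flow.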